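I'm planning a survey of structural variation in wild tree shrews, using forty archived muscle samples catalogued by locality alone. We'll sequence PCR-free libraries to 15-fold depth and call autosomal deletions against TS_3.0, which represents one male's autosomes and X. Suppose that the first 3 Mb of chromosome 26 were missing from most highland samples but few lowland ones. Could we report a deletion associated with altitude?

Calling something deleted presumes that an ordinary animal has it where the reference says it is. That is uncertain when the reference's donor carried a chromosome that received no entry of its own. Parts of it may have been incorporated elsewhere, and everyone who naturally lacks it will seem to have lost a piece of another chromosome.

Here the unlisted chromosome is the Y, and the first 3.1 Mb of chromosome 26 has the male-only coverage expected of it. Normal females would be called homozygous for your deletion, and males would look heterozygous wherever the sequence is single-copy. Because your samples are unsexed, the altitude association could mean only that the highland collection contains more females.

Before interpreting it, allow for megabases of Y inside both the autosomes and the X. Sex every sample independently, using Sry and overall X depth. Normalise each to its autosomal coverage, then calculate female:male depth in windows across the genome, including positions with no reads. Anything below about 0.3 is candidate Y. Confirm those regions by PCR on animals of known sex, where a specific product should appear in every male and no female, and take them out of the autosomal call set. The cutoff can miss a quarter to a third of Y fragments, so give the same PCR test to any remaining deletion that tracks sex.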